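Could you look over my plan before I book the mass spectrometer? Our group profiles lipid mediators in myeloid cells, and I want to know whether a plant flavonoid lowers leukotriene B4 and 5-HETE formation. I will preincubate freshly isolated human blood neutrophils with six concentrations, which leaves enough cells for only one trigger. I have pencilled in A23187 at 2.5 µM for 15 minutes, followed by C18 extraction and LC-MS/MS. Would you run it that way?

How much product a trigger releases depends on the type and origin of the cell. The ones to be wary of are polarised mouse bone marrow-derived macrophages, in which a short ionophore pulse can leave many products low or undetected. With one shot at a broad COX and LOX profile in those, I would choose sterile-filtered Staphylococcus aureus-conditioned medium at 1% for 3 hours. You have human neutrophils, where A23187 strongly activates 5-lipoxygenase, so go ahead as written.

Suspend equal cell numbers in PBS with 1 mM calcium chloride and keep the solvent concentration constant across the flavonoid series. Stimulate at 37 °C, then stop with two volumes of ice-cold methanol carrying your deuterated standards. Include an unstimulated tube and an ionophore-only tube for every donor, and express each result as a percentage of the latter.

Experience with these triggers isn't uniform across labs, so make sure those two controls separate clearly on your first run. Check viability at the highest flavonoid concentration too, then fit your inhibition curve.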